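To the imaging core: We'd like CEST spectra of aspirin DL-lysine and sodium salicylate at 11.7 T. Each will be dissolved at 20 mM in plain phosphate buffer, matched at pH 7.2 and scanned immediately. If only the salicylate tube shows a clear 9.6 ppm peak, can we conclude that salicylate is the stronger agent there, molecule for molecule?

Reply: Ranking a precursor against its product can mislead when something rapidly converts it and the two travel differently to the place being measured. In mice, esterases activate aspirin within minutes, and it then outshines injected salicylate in the kidney, possibly owing to better delivery.

Your question concerns the intact molecules, which is just what phantoms measure well. You set the concentrations yourself, and hydrolysis in fresh, enzyme-free buffer is slight over a short scan.

So yes, that conclusion would hold, and it would agree with aspirin's lack of an exchangeable phenolic proton. Bring the tubes as planned, and we'll scan them together at 6 µT for 3 seconds.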